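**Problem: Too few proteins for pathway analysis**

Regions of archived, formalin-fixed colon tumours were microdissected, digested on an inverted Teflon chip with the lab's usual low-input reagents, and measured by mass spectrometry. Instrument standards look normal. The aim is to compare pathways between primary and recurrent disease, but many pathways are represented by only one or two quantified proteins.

Sparse tables like these can arise when dodecyl maltoside (DDM) is carried over from tube protocols. Droplets hanging from Teflon probably lose little to adsorption, and even low doses can reduce identifications.

Prepare new regions in 13 µL of 25 mM triethylammonium bicarbonate with no detergent at any stage. Reanalysis cannot restore peptides that were never detected.

Findings vary between laboratories, so confirm the cause first. Process at least five matched regions each with and without DDM, search the conditions separately, and use the better recipe for the whole cohort.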